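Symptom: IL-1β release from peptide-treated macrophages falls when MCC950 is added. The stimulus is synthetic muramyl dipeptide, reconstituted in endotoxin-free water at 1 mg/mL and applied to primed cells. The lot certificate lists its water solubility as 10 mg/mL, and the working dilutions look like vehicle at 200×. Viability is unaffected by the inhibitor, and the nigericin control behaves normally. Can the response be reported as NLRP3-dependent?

Yes, report it as inhibitor evidence for NLRP3 dependence. That reading becomes doubtful when a hydrophobic peptide, such as candidalysin, stays particulate in water. Particles lower the available dose and can activate NLRP3 when engulfed, which calls for dissolving fresh powder in neat DMSO. Findings on this vary between laboratories, so check each new peptide under the microscope.

Here the stock is well below its solubility limit and the dilutions contain no visible particles. Keep water as the solvent, replicate the experiment and confirm mature IL-1β by immunoblot as usual.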